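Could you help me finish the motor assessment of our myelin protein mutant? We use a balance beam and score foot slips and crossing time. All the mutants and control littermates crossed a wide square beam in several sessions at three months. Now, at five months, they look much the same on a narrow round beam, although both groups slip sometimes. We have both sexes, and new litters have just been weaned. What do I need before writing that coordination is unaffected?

You chiefly need narrow-beam data from mice without those earlier sessions. Beam scores reflect learned skill as well as coordination, so practice on the wide beam may have let impaired mutants catch up. Treating the groups identically does not prevent this, because mutants may benefit more. The occasional slips show that the task is challenging, but compensation can hide a deficit on a challenging task too.

1. Tabulate every animal's motor tests, with ages and trial counts. Include the wide beam, and do not assume that two months erased the learning.

2. Reserve the new litters now. At five months, make the narrow beam their first motor test, with only the familiarisation needed to get them across. Record those crossings too.

3. If you cannot wait, give the current mice something difficult and unfamiliar, such as a ladder with irregular rungs. Repeat the narrow beam in the same week. If mutants now do worse on both, they may simply have declined with age.

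4. Plot each trial separately for males and females before pooling, since an average can bury a brief deficit.

5. Compare the outcomes. Impairment only in naive mice or on the ladder suggests compensation, although cohorts can differ and the ladder may just be harder. Normal performance there too supports preserved coordination.

6. To establish whether practice is responsible, randomly assign littermates of each genotype to wide-beam sessions or none, and test all at five months. Estimate the interaction, which is the genotype difference in untrained mice minus that in trained mice, with its confidence interval.

The evidence for masking is thin and comes from the rotarod, so your mutants may well be normal. Until you have checked, write: "Mice previously tested on a wide beam showed no detectable genotype difference on a narrow beam; a deficit compensated by practice cannot be ruled out."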